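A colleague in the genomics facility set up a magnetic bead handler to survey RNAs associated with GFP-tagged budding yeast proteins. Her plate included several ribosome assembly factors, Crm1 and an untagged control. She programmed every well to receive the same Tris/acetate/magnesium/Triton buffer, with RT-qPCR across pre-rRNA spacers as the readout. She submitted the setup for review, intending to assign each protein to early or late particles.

These qPCR signals come from RNA that stays attached to a bait through binding and washing, so they depend on the buffer just as northern signals do. The programmed buffer is fine for the assembly factors, yet Crm1 can emerge from it with no pre-rRNA above background, not even 35S. The plate would look successful while Crm1 was misclassified.

Give the Crm1 wells their own reservoir of 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, supplemented with protease and RNase inhibitors. Dilute cleared extract threefold with it, setting NP-40 to 0.2% final. Program two hours of binding at 4°C and four washes at the same detergent concentration. This formulation recovers 35S, 27S and 20S without exogenous Ran.

Include untagged and Pwp2 wells under matching conditions, and assign Crm1 only if its known pre-40S and pre-60S cargoes are recovered. Since precursors share spacers, check their identities by northern blot. The recipe has had little testing, so pilot both buffers on the instrument with a shared extract.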